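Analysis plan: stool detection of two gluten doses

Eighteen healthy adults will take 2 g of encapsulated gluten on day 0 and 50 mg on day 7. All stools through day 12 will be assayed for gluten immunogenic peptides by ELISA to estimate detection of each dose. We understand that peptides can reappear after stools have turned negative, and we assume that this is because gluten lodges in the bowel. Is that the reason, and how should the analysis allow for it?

Expected pattern. Excretion after 2 g usually begins in about a day and fades within a few days, but it is often intermittent. A minority of participants can be expected to test positive around day 7, occasionally after several negative days. Those readings are about as high as a new 50 mg dose produces, so neither a preceding negative nor the concentration identifies their source.

Explanation. Retention in the gut is possible but unproven. Unnoticed gluten in food could give the same rebound, and smaller fluctuations may come from uneven distribution in stool or levels near the assay limit. The rules below apply whichever is responsible.

Samples. Participants will receive gluten-free meals and provide urine to help reveal lapses. Each stool will be homogenised and tested in at least two aliquots. We expect intermittency despite these measures.

Attribution. Each positive will be dated from all earlier doses. The working windows, which do not exclude later excretion, are study days 0.5 to 8 for 2 g and 7.5 to 10 for 50 mg. The small dose will be classified as follows.

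- A positive later than day 8 and no later than day 10 counts as "detected".
- Positives in its window that are confined to days 7.5 to 8 count as "indeterminate, possible carryover", even after negative stools.
- No positive in its window counts as "not detected".

Schedule check. Because no adequate washout has been established, six additional participants will take only the 2 g dose and provide every stool through day 10. Their positives will be confirmed on a fresh aliquot. So small a group could miss a rebound, but any confirmed positive in the second window will prompt a diet review and a trial of a two-week gap.

Reporting. We will describe rebounds without assigning a mechanism. The 50 mg detection rate will be given twice, with indeterminate participants counted first as detected and then as undetected.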